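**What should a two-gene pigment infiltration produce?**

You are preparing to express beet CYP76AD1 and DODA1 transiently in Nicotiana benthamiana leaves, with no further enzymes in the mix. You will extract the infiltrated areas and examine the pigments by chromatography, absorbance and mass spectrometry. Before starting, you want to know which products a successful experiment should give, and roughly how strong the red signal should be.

**Expected result.** A weak betacyanin signal is normal, and yellow betaxanthins accompany it in varying proportions. The main betacyanin is gomphrenin I, probably formed when a host enzyme adds glucose at position 6. Its familiar isomer betanin appears only in traces, if at all.

**Easy mistake.** The peak will look like betanin to both detectors, since each isomer has [M+H]+ at m/z 551.1 and peak absorbance at 538 nm. You need retention times to tell them apart.

**Check.** Infiltrate a parallel mix that also contains the betanidin 5-O-glucosyltransferase Db5GT, using 35S constructs and Agrobacterium at OD600 0.2 for both mixes. Run the two extracts with gomphrenin I and betanin standards on RP18, eluting at 0.6 ml/min with 2–22% acetonitrile in 0.1% formic acid across 20 minutes. The small two-gene peak should match gomphrenin I, and the much larger control peak should match betanin. If both seem to be betanin, verify that the column separates the standards.

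**Action.** Treat a little gomphrenin I as a working two-gene infiltration. To obtain betanin, switch to the Db5GT mix.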